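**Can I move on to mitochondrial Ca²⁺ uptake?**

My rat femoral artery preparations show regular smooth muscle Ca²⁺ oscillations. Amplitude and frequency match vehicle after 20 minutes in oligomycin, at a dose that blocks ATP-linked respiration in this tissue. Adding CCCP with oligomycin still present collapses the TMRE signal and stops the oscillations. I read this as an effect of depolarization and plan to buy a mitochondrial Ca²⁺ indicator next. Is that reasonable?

**Best answer**

Yes. Trouble arises when oligomycin itself inhibits oscillations, because it can do so through reactive oxygen species (ROS) and falsely suggest that both drugs act through ATP. That calls for testing each with a mitochondrial antioxidant and measuring ROS. Reports vary, so each preparation needs checking, but your oligomycin left the oscillations intact and there is no such inhibition to explain. CCCP also worked with the synthase blocked, which argues against ATP drainage by its reversal. Depolarization is the sensible reading, so order the indicator and test uptake.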